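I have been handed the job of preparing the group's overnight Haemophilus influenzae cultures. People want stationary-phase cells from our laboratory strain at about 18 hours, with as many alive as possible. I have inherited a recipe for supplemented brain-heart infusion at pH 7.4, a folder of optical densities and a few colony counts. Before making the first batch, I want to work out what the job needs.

What matters is survival at harvest. My instinct is to stay near the growth optimum, but these cells acidify their broth and then sit in it for hours. They grow well from a start as high as pH 9.0, and I can expect something like four times the viable count that pH 7.5 would give. The extra base probably neutralizes acidic waste. I therefore need to test far above neutral, since moving a few tenths could miss the benefit.

First I will check that the recipe has no added ornithine. Strains with ornithine decarboxylase use it to raise the pH themselves and can die off overnight, so this plan would not apply.

For each batch, I will dissolve 3.7 g of powder in 90 ml of water, autoclave at 121 °C for 15 minutes, and cool it. Only then will I add 1 M NaOH, to avoid heating sugars in alkali. I will set batches to pH 7.5, 8.5 and 9.0, top each up to 100 ml, and pass them through 0.22 µm filters.

NAD breaks down at high pH, so it goes in just before the cells, at 2 µg/ml, along with hemin at 10 µg/ml. After confirming pH on an aliquot, I will put equal inocula into 5 ml volumes in vented tubes and incubate at 37 °C, 5% CO₂ and 200 rpm.

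At 18 hours I will measure pH again and plate dilutions, using CFU/ml = colonies × dilution factor ÷ ml plated. The old optical densities cannot help, because they include dead cells. I will do this on three separate days and keep the condition with the highest count.

The evidence behind 9.0 is thin, and I do not know whether cooler incubation or a tiny inoculum would do as well. I will retest if the strain, medium or harvest time changes, or if we move to room air, since CO₂ acidifies broth. I must also ask whether pH affects anyone's assay.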